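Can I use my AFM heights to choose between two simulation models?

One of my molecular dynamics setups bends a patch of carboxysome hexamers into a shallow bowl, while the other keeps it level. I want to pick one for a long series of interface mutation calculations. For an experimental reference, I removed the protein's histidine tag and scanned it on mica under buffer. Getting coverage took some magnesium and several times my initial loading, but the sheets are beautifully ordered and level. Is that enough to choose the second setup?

No, because your preparation could give level sheets whichever model is right. Mica is negatively charged, and removing the tag can remove the protein's means of attachment. Magnesium and extra protein restore coverage through direct adhesion, which can suppress curvature. A short cationic tag probably suspends the sheet slightly above the surface, where it can bend. Get a new reference as follows.

1. Use protein that still has its tag and linker, including the protease site. This is the most important change. Identify the tagged face, which will probably face the mica. Either terminus can anchor, but the support for curvature comes from C-terminal tags.

2. Prepare phosphate or MES at pH 6.5 without divalent cations. Histidines gain charge below pH 7, and these buffers favor extended curved assemblies of carboxysome proteins.

3. Load about 50–100 ng, aiming for islands separated by bare mica. If nothing attaches, lower the pH by half a unit or add a little protein before considering magnesium.

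4. Rescan over tens of minutes, up to about an hour, adjusting time and monovalent salt as needed. Leave out glutaraldehyde, which can disrupt sheets. Do not average scans taken minutes apart, because the patches rearrange.

5. Compare layer height with the thickness of your structure. Directly adsorbed layers should nearly match it, whereas tethered ones may stand about a nanometer taller.

6. Draw sections through individual patches and compute slope = arctan(rim rise / horizontal distance). Measure simulated patches of similar size in the same way. Relief much smaller than one hexamer thickness makes stacking unlikely, and bowls in isolated islands make crowding unlikely.

7. If material allows, see whether curvature persists with another linker or a short lysine tag, and whether a related protein with the same tag stays flat.

Persistent bowls would favor your first setup, while flat tethered patches would give better support to the second. The flattening explanation rests on one protein family, and the effects of tag, magnesium and loading have not been separated, so those controls matter. Neither outcome settles the shape in cells.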